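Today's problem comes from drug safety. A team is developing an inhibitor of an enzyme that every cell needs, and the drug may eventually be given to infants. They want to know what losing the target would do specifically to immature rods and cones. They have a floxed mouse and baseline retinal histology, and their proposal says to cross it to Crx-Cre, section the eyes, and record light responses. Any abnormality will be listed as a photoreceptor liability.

Before approving that proposal, ask which Crx-Cre they mean. The line built from a 12-kb promoter fragment acts in photoreceptors, but also in the retinal pigment epithelium and parts of the brain. Take an essential enzyme out of all those places and you may get a whorled nuclear layer, stunting, misaligned teeth, and early death. The safety report would charge all the retinal damage to photoreceptors.

They should use the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre. It can leave growth and layering intact while still revealing a real failure to make outer segments. Would light responses warn them of a poor choice? No, because a retina without outer segments responds badly whether or not its layers are tidy.

So they confirm the construct, cross it to a tdTomato reporter, and look for red photoreceptors beside unlabeled epithelium, checking bipolar cells too. Then they examine layering and nascent discs at postnatal day 9. Those checks matter because this advice rests on one gene pair, and epithelial deletion remains an unproven explanation for the whorls.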